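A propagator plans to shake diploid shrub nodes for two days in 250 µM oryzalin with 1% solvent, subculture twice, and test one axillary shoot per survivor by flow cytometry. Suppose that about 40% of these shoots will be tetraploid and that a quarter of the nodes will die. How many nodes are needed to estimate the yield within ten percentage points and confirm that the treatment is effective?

The agent and its handling are being judged together, which invites crediting one with the work of the other. Indeed, solvent and shaking can give a few percent of tetraploids with no drug. To overturn a conclusion, however, that background must be comparable to the yield. At 40%, even the bottom of the intended interval stands far above it, so the ordinary calculation for a proportion will do.

For 95% confidence, the number of shoots is 1.96² × 0.4 × 0.6 / 0.1², which rounds up to 93. Allowing for deaths gives 93 / 0.75, or 124 nodes. The propagator should start about 125, count tetraploids separately from mixoploids and octoploids, and report the treatment's yield both per survivor and per starting node, with confidence intervals.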